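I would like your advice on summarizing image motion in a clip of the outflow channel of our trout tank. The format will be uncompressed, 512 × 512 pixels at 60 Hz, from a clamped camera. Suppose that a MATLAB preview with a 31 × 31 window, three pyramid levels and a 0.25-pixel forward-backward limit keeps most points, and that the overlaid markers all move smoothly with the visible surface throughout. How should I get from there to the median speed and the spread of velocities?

Water without distinct objects often needs special handling, because Kanade-Lucas-Tomasi tracking with those settings makes large false jumps and the strict limit rejects most tracks. In the preview you describe, however, most tracks survive and the markers follow the surface. Neither problem is present in that clip, so you can proceed in the ordinary way.

1. Read the frames in order and convert them to grayscale. Draw a region that covers the water and excludes the channel walls.

2. Find minimum-eigenvalue features inside that region on many frames spread across the clip, so that the result represents the whole recording.

3. Create a PointTracker with BlockSize set to [31 31], NumPyramidLevels to 3 and MaxBidirectionalError to 0.25.

4. From each seed frame, follow the points for 32 frames forward. Start again from the same seeds and follow them for 32 frames backward. Save the positions and validity flags, and put both halves in time order.

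5. For each pair of consecutive valid positions, calculate v(t) = x(t+1) − x(t), both horizontally and vertically. Multiply by 60 if you want pixels per second.

6. Take the length of each velocity vector as its speed. Report the median speed and the standard deviation of each velocity component.

7. Record how many tracks you seeded, how many you retained and whether incomplete ones counted, since selection may affect the spread. Describe the results as image motion, which can differ from how fast the water actually leaves the tank.

Moving to a 129 × 129 window with one level would slow the work when there are no jumps to reduce. Likewise, an 8-pixel limit would admit more tracks without making them more accurate, and you would already have most of them. Keep the preview settings for the full analysis of this clip.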